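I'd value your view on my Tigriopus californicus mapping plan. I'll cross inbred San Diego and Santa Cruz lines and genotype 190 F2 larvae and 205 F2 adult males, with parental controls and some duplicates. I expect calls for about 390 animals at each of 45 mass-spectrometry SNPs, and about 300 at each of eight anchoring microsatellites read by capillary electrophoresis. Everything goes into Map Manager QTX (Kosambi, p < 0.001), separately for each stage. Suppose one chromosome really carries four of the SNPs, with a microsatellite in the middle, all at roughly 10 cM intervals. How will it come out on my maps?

Map Manager builds groups from linkage between pairs of markers, then looks for the order that needs the fewest crossovers. Each comparison uses the animals typed at the relevant markers. A missing call therefore removes some information, but it doesn't introduce a false recombinant as a wrong call would.

The thing I'd wonder about is whether the thinner microsatellite data could weaken the middle of the chromosome enough to split or shuffle it. You have about 99% of calls for the SNPs and 76% for the microsatellite. If the gaps are spread fairly evenly between stages, that leaves roughly 145 larvae and 155 males, or about 300 meioses per map. Taking your 10 cM as the sex-averaged spacing that an F2 measures, you'd expect around 30 recombinants in each interval beside the microsatellite, against about 150 for unlinked markers. That gives a LOD of very roughly 30 to 40, far beyond what p < 0.001 requires.

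Nor does the group depend on that marker. The SNPs on either side are only 20 cM apart and typed in nearly every animal, so they would link strongly by themselves. As for order, putting the microsatellite in the wrong interval would require many extra double crossovers, which would be easy to reject with this many animals. The missing calls mainly cost a little precision, raising the standard error on its two intervals by about 15%, to roughly 2 cM.

So I'd expect one linkage group of five markers on both the larval and adult male maps, in the true order: SNP, SNP, microsatellite, SNP, SNP. Each interval should be near 10 cM and the whole span about 40 cM, with differences of a few cM between maps from sampling. Keep the microsatellites in, since they'll do the anchoring you want.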